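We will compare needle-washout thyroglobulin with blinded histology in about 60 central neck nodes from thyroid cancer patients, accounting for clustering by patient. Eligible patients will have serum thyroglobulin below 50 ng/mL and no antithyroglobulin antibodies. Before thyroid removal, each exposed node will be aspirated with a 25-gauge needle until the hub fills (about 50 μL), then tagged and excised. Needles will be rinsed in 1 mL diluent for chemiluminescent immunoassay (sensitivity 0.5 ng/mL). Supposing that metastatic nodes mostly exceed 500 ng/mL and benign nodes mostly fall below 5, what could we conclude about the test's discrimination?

I'll follow the thyroglobulin from the node to the tube. Metastatic thyroid cells make it, the needle collects cells and fluid, and about 50 μL goes into 1 mL, a dilution of roughly 21-fold. A washout of 500 ng/mL therefore implies around 10,000 ng/mL in the aspirate. Some protein will stay in the hub or stick to plastic, but losses would have to approach 99% to bring such a reading down to the benign range.

Blood comes along too, so I wonder whether it could make a benign node look malignant. If the whole aspirate were serum at the eligibility limit, it would contribute 2.5 ng, or about 2.4 ng/mL in the washout. Whole blood would contribute less, because red cells occupy part of the volume. That is detectable and could explain some low benign readings, but reaching 500 would take serum at around 10,000 ng/mL. Even a tenfold rise from handling the gland would give only about 24 ng/mL.

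The thyroid is still in place, so a needle passing through it could pick up far more. Here, though, each node is exposed and sampled directly, which largely removes that route, and benign values mostly below 5 show that it isn't common. At the other end, the needle could miss a tiny deposit or sample a tumour making little thyroglobulin. That could explain occasional low metastatic readings, and histology of the tagged nodes will count those as misses.

I would conclude that washout thyroglobulin discriminates very well in these patients, with roughly a hundredfold gap between most metastatic and most benign nodes that blood carryover cannot explain. Exact sensitivity and specificity will depend on the exceptions, and any cutoff chosen within the gap applies to this rinse volume and to directly sampled nodes in antibody-negative patients with serum levels below 50 ng/mL.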